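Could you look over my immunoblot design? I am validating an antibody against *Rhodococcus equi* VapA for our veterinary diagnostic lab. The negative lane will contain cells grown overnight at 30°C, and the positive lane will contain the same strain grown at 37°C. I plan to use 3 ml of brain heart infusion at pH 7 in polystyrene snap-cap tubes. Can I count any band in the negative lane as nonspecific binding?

No, that band could be real VapA. Some plastic tubes turn vapA on even at 30°C, so you might reject a good antibody.

Use loosely capped glass tubes for your starters and both temperatures. The 30°C lane should then show no detectable VapA. If you need the snap-caps, run several from each lot beside glass at 30°C with equal volumes and shaking. Compare transcript too, since blots can miss small increases. Record and use only lots indistinguishable from glass. Switching polymer is no safeguard, and even reordering the same product can change the outcome.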